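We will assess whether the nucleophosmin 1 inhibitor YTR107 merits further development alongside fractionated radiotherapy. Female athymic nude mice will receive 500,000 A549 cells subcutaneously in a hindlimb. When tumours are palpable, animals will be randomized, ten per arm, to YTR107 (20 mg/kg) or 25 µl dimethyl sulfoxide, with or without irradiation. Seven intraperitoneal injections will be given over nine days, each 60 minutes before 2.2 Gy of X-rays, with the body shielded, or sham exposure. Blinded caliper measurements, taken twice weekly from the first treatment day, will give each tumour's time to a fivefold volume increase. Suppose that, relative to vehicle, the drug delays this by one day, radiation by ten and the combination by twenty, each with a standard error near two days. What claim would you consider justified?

The comparison that matters is what the drug adds with and without radiation. Additive delays would give about eleven days, and you have twenty, an excess of nine. The standard error of that excess is roughly three to three and a half days, depending on how the shared vehicle group is handled, so the evidence for a more than additive delay is reasonably good, although its size is imprecise.

I did consider whether starting at palpability could mislead you, since small tumours vary in size and are awkward to measure. However, you randomize after they appear and time each against its own starting volume. During roughly exponential growth, time to a fivefold increase depends little on starting size. Size can affect hypoxia and radiation response, but explaining nine days would require a marked imbalance concentrated in the combination arm. That is unlikely with ten randomized animals per arm, and ordinary variation is already in your standard errors. Your first-day volumes will show whether the arms were balanced.

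The solvent also deserves a thought, because dimethyl sulfoxide scavenges radicals. Your dose is roughly 1 to 1.5 g/kg, giving perhaps 20 to 30 mM in body water, below the concentrations usually needed for substantial radioprotection. Provided the drug is given in the same volume, both irradiated arms share any small effect, so it would not account for their difference.

I would claim that YTR107, with little activity alone, enhances the growth delay from fractionated radiation in A549 xenografts, roughly doubling it at this dose and schedule. The enhancement ratio is about 1.9, from (20 − 1)/10, and is a ratio of delays rather than a dose-modifying factor. This is consistent with radiosensitization and justifies further preclinical development. Whether it acts through nucleophosmin 1, improves cure rates or spares irradiated normal tissue remains for the next experiments.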